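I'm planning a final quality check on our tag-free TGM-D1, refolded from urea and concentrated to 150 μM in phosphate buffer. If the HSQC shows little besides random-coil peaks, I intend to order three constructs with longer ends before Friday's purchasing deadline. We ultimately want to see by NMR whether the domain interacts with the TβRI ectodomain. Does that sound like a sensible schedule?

You could end up replacing a construct that works. TGM-D1 gives that unpromising pattern after refolding, yet many dispersed peaks emerge at 20 μM in 10 mM CHAPS. Take an aliquot down to 20 μM, bring CHAPS up to 10 mM in steps, and rerun it.

Leave detergent out of the interaction test, because labeled TGM-D1 in CHAPS barely responds to receptor. Instead, mix ¹⁵N-TβRI with 1.2 equivalents of unlabeled domain, using TGM-D3 as a control. Expect most backbone peaks to weaken or vanish, which alone doesn't prove specificity. Hold the order until you've seen the CHAPS spectrum.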